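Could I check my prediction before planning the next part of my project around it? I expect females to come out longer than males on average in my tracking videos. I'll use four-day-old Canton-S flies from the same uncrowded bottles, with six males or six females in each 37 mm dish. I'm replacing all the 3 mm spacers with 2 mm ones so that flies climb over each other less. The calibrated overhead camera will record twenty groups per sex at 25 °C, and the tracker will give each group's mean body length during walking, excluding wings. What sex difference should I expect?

What is the starting expectation? Adult Drosophila melanogaster females are larger than males raised under the same conditions. By four days, their developed ovaries also extend the abdomen. Your flies share an age and come from the same uncrowded bottles, so I see no rearing difference that would hide this.

Could the lower ceiling distort length? A fly's body is roughly a millimetre thick and stands a little higher on its legs. A 2 mm gap restricts jumping and climbing but still leaves room to walk. I don't expect it to squash either sex. If females felt the ceiling more, a flatter posture would hardly make them look shorter from above. Both sexes also get the same spacers.

Could behaviour bias the measurement? Males may chase or court one another, extend a wing, or curl the abdomen. You exclude wings and measure during walking, which removes most of that. Any remaining curling would shorten males and widen the expected gap. What if touching flies merge into one long object? That could inflate some male frames. But six flies have plenty of floor in a 37 mm dish, and merges would have to be frequent and go unrecognised to erase the difference.

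Does walking on the lid matter? It brings a fly slightly closer to the camera. At an ordinary working distance, that changes magnification far less than the sexes differ in size. The thinner spacer makes it smaller still.

Is there enough replication? Each value averages six flies, and you have twenty groups per sex. That should comfortably resolve a difference this large, with the dish as the unit.

I'm confident that females will come out longer on average. My rough estimate is 10 to 20 percent, or a few tenths of a millimetre, though I'm less sure of the size than the direction. Go ahead and plan around your prediction.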